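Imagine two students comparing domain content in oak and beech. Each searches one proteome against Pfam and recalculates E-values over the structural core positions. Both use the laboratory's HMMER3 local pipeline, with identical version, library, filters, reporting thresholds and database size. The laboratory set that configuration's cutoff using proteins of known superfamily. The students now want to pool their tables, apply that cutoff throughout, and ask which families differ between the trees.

A hasty analysis that tightened the cutoff for one table would manufacture a difference between oak and beech, because equally good matches would count in one tree and vanish from the other.

When would two tables need different cutoffs? They would if one came from HMMER2 glocal and the other from HMMER3 local. Those searches align, score and select hits differently, and HMMER3's reported false matches look more significant after core rescoring. Its threshold may need to be a hundred to a thousand times stricter.

But look at what our students ran. Every hit passed through the same program under the same conditions, and the cutoff was established for those conditions. There is no difference between programs to correct.

So they should proceed as planned. They pool the rows, retain the species labels, keep hits at or below the laboratory's cutoff, and count accepted domains by family and species. As always, they check interesting differences for duplicated isoforms and incomplete gene models before offering a biological explanation.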